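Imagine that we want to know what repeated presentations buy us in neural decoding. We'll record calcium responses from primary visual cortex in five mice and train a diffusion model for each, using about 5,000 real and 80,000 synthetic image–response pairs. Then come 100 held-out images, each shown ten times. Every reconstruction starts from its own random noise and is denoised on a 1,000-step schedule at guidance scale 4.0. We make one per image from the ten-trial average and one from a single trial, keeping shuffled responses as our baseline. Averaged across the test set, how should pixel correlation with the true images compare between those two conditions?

Conditional diffusion models were developed largely with clean conditioning signals, such as labels or text, and rely on test inputs resembling training inputs. Calcium responses are noisy, so the relevant question is whether averaging improves the input or makes it unfamiliar. Averaging ten trials reduces independent noise by about √10, or roughly threefold, while retaining the stimulus-driven pattern. Shared slow fluctuations reduce that gain somewhat. A mismatch with training would have to outweigh this substantial improvement to reverse the result. With consistent scaling, that is unlikely: the average lies near the centre of the single-trial distribution, and synthetic responses from an encoding model usually approximate that same expected response.

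Diffusion sampling also produces different images from different seeds, which is desirable in image generation but adds error in reconstruction. It could easily reverse the ranking for one photograph. However, independent seeds favour neither condition, and averaging over 100 images reduces their effect tenfold. Even a rough per-image seed standard deviation of 0.1 in correlation would leave only about 0.014 of uncertainty in the difference for one mouse, and less across five. Only a very small benefit would be obscured.

Mean pixel correlation should therefore be higher for ten-trial averages than for single trials, with single trials probably still above the shuffled baseline. The exact gap depends on response reliability. Correlation should not be expected to triple, because incomplete neural sampling, decoder error and generative variability remain after trial noise is reduced.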